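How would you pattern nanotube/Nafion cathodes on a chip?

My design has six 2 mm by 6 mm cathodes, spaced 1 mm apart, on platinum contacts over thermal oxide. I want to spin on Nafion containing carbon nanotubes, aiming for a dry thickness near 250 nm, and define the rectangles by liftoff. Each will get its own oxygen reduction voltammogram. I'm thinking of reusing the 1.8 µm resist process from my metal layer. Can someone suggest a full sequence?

Your second liftoff involves Nafion cast from a liquid, and that changes the resist I'd choose. Thin resist is right for thin evaporated metal, and 1.8 µm sounds like plenty for a 250 nm film too. But about 15–20 µm helps Nafion pattern and lift off properly, even though you might expect such deep openings to collect liquid and leave rims. It works for plain and nanotube-loaded films on oxide and platinum at your scale, with the caveat that the advantage rests on bench experience alone.

Here is the sequence, in which the first step matters most.

1. Pattern the cathode openings in 15–20 µm of AZ 4620.
2. Prepare your nanotube dispersion, starting with Nafion diluted to 0.83% with 2-propanol.
3. Spin for 3–10 seconds at 750–1000 rpm.
4. Cure at 120 °C for 20 minutes.
5. Check that the resist pattern is still intact.
6. Strip the resist and look for six complete, attached rectangles with clean gaps.
7. Measure the thickness. The recipe gives around 60–420 nm, so confirm that you are close enough to your target.

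If rectangles tear or go missing, inspect another coated piece before you strip it. Where Nafion bridges the resist walls, I'd first try putting down less material, although whether that helps is still an open question.

The reason to hold off would be cost, meaning a lot of process development or the loss of resolution you need elsewhere on the mask. In that case, run an identical Nafion coating on pieces with about 2, 7 and 15–20 µm of resist, from one family if possible. Look at the resist after coating, and tally torn, missing and bridged pads after liftoff. If the thin pattern dissolves, try a solvent-resistant resist. Choose a thinner layer if it matches the thick one, and keep the thick one if it wins.

Your 1 mm gaps ask little of the lithography, so if your facility can readily run AZ 4620, use it at 15–20 µm.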